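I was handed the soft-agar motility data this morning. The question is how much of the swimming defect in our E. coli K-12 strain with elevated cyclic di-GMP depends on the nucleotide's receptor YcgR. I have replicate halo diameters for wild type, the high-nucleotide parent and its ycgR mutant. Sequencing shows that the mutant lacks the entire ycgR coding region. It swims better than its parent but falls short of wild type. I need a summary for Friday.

A partial phenotype measures a route's contribution only if the mutation fully closes that route. I would worry about substitutions that spare base recognition, as the traditional ppGpp Site 1 allele of RNA polymerase does, and I would check binding before interpreting them. Here the whole gene is gone, so no pocket remains.

I'll do the usual calculation on the diameters: recovery = (mutant − parent)/(wild type − parent), with uncertainty from the replicates. I can report the remaining defect in halo size as independent of YcgR.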